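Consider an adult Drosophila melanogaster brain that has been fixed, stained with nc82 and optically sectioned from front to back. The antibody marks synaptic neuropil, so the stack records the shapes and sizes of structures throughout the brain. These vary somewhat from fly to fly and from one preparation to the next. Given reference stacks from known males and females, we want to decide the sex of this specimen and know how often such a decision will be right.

Choose the regions whose sex difference is largest relative to individual variation: the arch above the central complex, the ring around the mushroom body peduncle and their lateral junction, followed by the pars intercerebralis region.

To see why, model a region's volume as a sex-specific mean plus normal variation with common standard deviation σ. Define d = (male mean − female mean)/σ. With equally likely sexes, the best cutoff is midway, d/2 standard deviations from either mean. Accuracy is therefore Φ(d/2), where Φ is the standard normal cumulative distribution.

An accuracy near 85%, which glomerular comparisons can suggest, corresponds to d of about 2. The male-enlarged regions together differ by roughly 40%, with a spread near 6 percentage points. Assuming similar spread in both sexes, d is around 6, and Φ(3) exceeds 99%. Traditional compartments hide this difference by mixing enlarged tissue with unchanged tissue.

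So large a separation is visible in raw slices without registration. Learn it at corresponding depths in the references, and confirm your accuracy blind on other known brains.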